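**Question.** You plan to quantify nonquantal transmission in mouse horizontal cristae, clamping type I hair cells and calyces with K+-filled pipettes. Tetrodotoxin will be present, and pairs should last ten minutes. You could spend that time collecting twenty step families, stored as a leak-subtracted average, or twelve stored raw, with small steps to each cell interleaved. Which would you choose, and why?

**Model answer.** Escaping sodium spikes would ordinarily threaten either design, but tetrodotoxin removes them.

What separates the designs is whether they can reveal an instrument standing in for the cell it controls. Averaging suppresses random noise, but preserves any false signal that follows the command. After seal loss, the hair cell pipette can evoke graded, two-component calyx currents, probably by K+ ionophoresis. The first design would count these as transmission and erase the evidence.

I would choose the second, and validate each family. Steps of ±10 mV around −100 mV must produce hair cell membrane capacity transients, and larger steps must produce nonlinear activation and tails. A straight current-voltage relation through the origin indicates failure. In the calyx, symmetric onset and offset jumps support the artifact, as does an evoked time constant within about 10% of that following its own +10 mV step. I would give the presynaptic tests priority and average only families that pass.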